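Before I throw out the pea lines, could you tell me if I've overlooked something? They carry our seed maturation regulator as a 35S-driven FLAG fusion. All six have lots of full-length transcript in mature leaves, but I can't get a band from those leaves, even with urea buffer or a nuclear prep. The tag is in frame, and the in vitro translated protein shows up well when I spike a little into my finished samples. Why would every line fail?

Don't throw them out until you've looked in the seeds. My best bet is that the protein is made in leaves but quickly degraded there. Vegetative tissue keeps the seed programme switched off, and some maturation regulators, including ABI3 and FUS3, are turned over rapidly. Yours may need the partners or hormone conditions of a maturing embryo to accumulate. That would affect all six lines alike, however much transcript they make.

Blot cotyledons from two or three stages of seed filling, with wild-type seeds alongside. Nuclear preps help because storage proteins swamp the lanes. Test several seeds per line if they're still segregating, and check transcript too, since 35S activity varies in embryos. While you wait for pods, infiltrate young leaf pieces with 50 µM MG132 for four to six hours, with a DMSO control. A band appearing would point to proteasomal turnover, though a blank wouldn't exclude other routes.

The second possibility is loss during extraction. Spiking finished samples shows that the transfer and antibody work, but not that the protein survives the prep. Urea makes this less likely, but add the same spike to the frozen powder with the buffer and compare recovery. If it disappears, grind straight into TCA/acetone or hot SDS buffer.

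The third is poor translation in the plant, which the in vitro product doesn't rule out if its template had a different leader. Look for upstream start codons or a weak start context in the binary construct, then agroinfiltrate it into Nicotiana benthamiana, with and without MG132. A band there shows the construct can be translated, while a faulty leader would mean rebuilding it.

If the seeds are blank too, try a FLAG immunoprecipitation from a gram or two of tissue, and measure a few known target transcripts, since induced targets would suggest active protein below your detection limit. Only if both fail would I start again with a seed promoter, and I'd still keep dry seed from each line.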